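Colonies grown from a ground-up lymph node are easily misread as bacteria that entered its immune tissue. The dissected node also includes its capsule and attached vessels, where bacteria can lodge without entering. Stained sections are needed to tell the locations apart.

Similarly, a reporter applied to an epithelial sheet may light up stray cells resting on top. Flow cytometry scores them as members of the sheet, whereas confocal side views expose them. Both bulk counts credit a structure with whatever adjoins it.

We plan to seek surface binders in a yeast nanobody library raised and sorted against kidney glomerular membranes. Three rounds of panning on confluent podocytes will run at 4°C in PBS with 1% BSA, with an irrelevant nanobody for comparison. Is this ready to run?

Recovery from a whole well is another bulk count, so it includes anything clinging beside the target. Here the podocytes' extracellular matrix corresponds to the capsule or the stray cells. Tissue membranes can carry matrix too, so sorting may preserve matrix binders that then pass as cell binders. With brain microvessels they can be the majority, unnoticed by an irrelevant control. For glomeruli this is a suspicion, which the counts below will test. Because panning regrows its mistakes, remove these clones as well as counting them.

1. Grow podocytes for 4–6 days beyond 90% confluence with a tolerated dose of 500 kDa dextran sulfate.
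2. Decellularize without enzymes, and confirm that matrix remains.
3. From round one, rock yeast on matrix for two hours at 4°C, then transfer unbound yeast to live cells.
4. Count recovery from both substrates. Unless matrix binding is at background, subtract every round until cell recovery far exceeds both matrix and control recovery.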